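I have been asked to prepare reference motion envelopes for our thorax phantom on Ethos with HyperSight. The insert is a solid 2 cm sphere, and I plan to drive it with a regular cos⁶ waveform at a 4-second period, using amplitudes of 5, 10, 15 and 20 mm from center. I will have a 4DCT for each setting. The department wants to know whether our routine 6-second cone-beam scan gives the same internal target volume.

The natural first try is to take one quick scan per amplitude and allow a little for a faint inhale end. That allowance would be far too small. In this setup, the envelope collapses between 10 and 15 mm to little more than the sphere, and about two-thirds of the volume can go missing. Sparse projections of the inhale positions are the likely reason, although the suddenness may come from thresholding.

What I need most, then, is a 60-second scan at 15 and 20 mm, where it closely recovers the volume on the 4DCT maximum intensity projection. Another reconstruction algorithm will not rescue the fast scans. I will also leave metal artifact reduction off, since it can bring the collapse forward to 10 mm.

I will register on the phantom body, threshold at −600 HU, edit at level −375 HU and width 625 HU, and compare each contour with its 4DCT counterpart.

I will accept fast scans at 5 and 10 mm once that comparison agrees, and specify slow scans for the two larger settings.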